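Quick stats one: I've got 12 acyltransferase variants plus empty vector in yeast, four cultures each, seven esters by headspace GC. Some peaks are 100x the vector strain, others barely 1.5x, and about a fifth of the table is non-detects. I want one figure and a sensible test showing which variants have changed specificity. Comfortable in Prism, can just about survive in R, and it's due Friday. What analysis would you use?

I'd test each ester's log ratio to the others, comparing variants with the parent enzyme, and show a heatmap. Ratios separate changed specificity from simply making more of everything, and Excel plus Prism will do it.

1. Normalise to your internal standard, if you have one. Don't subtract the vector, but mark variants with nothing clearly above it as inactive and leave them untested.
2. Replace non-detects with half that ester's detection limit. Leave esters missing from most cultures out of the ratios.
3. Take log2 values and subtract each culture's mean across esters. This is the centred log-ratio.
4. Run two-way repeated-measures ANOVA, matching esters within cultures, with the Geisser-Greenhouse correction. The variant by ester interaction tests whether profiles differ.
5. Use Dunnett's comparisons against the parent within each ester, with a threshold of 0.007 to cover seven esters. If the parent wasn't included, choose a reference variant, since empty vector has no specificity to compare.
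6. Plot variants against esters, coloured by difference from the parent. Star significant shifts of at least twofold, and mark cells containing non-detects.

Repeat with non-detects at the full limit and a fifth of it, and trust the calls that survive. Check hits driven by those 1.5x peaks, because yeast background can make a merely slower enzyme look more or less selective.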